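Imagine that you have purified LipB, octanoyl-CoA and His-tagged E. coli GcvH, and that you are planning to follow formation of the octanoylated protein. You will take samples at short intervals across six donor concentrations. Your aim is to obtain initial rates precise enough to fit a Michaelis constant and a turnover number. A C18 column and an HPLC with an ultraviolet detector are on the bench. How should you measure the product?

Use the HPLC, as you normally would for kinetics. When the question is simply whether this tagged GcvH has been octanoylated, overlooking 12% SDS-PAGE wastes an easy readout, because the product runs visibly below the apo protein. Here, however, you need precise rates, and that gel gives a qualitative answer or, with calibration, an estimate. Quench each time point in 0.1% trifluoroacetic acid, separate on C18 with an acetonitrile gradient, and integrate at 220 nm. Apo-GcvH elutes first, so calculate your initial rates from the growth of the later product peak.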